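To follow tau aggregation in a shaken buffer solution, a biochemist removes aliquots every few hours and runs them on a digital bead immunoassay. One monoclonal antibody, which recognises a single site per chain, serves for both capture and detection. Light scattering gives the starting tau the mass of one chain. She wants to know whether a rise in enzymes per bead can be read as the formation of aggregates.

A count arises when a particle binds the bead through one epitope and the detector through another. With one site per chain, a particle of n chains has at most n − 1 sites left after capture. Signal therefore requires n ≥ 2.

For a native oligomer such as p53, normal protein already meets that condition, which motivates a detector specific for unfolding. Her starting tau has n = 1, so only assembly can satisfy it. She should keep the same-antibody pair and read increases above the time-zero aliquot as aggregation.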